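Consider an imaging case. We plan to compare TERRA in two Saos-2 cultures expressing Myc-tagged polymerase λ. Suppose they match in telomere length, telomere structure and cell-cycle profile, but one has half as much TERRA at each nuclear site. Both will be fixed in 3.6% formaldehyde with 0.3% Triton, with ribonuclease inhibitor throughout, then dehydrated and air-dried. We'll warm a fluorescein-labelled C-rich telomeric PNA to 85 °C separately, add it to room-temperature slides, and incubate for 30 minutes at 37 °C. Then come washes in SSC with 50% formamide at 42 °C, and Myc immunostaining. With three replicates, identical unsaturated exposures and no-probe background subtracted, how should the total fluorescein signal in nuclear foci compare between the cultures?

A C-rich telomeric PNA can pair with either the UUAGGG repeats of TERRA or the TTAGGG repeats of DNA, so the main question is which target is accessible. If duplex telomeres were labelled, they would contribute a large, equal signal to both cultures and push the ratio towards one. Here, however, only the probe is heated to 85 °C. A small volume cools rapidly on a room-temperature slide, and hybridisation at 37 °C leaves fixed duplex DNA essentially closed. The formamide washes at 42 °C are also too mild to melt it extensively, and they occur as free probe is being removed.

Naturally single-stranded G-rich DNA remains a possible target, including overhangs and the recombination intermediates of an ALT line such as Saos-2. No-probe subtraction would not remove this signal. Matching telomere structure makes it a common offset: if it supplied 10% of the brighter culture's signal, the ratio would be 0.55, and at 20% it would be 0.60. It would have to rival TERRA to bring the ratio to 0.75. That is unlikely, because only a small part of telomeric DNA is single-stranded and Saos-2 cells are rich in TERRA. An RNase-treated slide would measure the offset.

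Extraction during fixation may remove some soluble TERRA, but it should remove a similar fraction from both cultures, while the inhibitor protects the retained RNA. With excess probe and unsaturated exposures, fluorescence should remain approximately proportional to the available repeats.

The culture with half as much TERRA should therefore show about half the total fluorescein signal in nuclear foci, perhaps slightly more because of single-stranded DNA. The difference should appear mainly as dimmer foci, so intensity should be summed with a segmentation method that retains the faint ones.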